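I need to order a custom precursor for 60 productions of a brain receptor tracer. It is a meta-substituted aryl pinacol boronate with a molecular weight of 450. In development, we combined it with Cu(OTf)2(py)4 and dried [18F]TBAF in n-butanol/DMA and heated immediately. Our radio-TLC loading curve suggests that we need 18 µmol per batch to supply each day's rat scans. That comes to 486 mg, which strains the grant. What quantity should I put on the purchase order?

Hold the order until you have remeasured the curve with copper and fluoride stirred together before the boronate is added. Heating everything at once can halve conversion at low loading, so your estimate may be inflated.

Take up the dried, low-base fluoride in 200 µL n-butanol, add 7 µmol copper complex in 100 µL DMA, and stir for 5 minutes at room temperature. Only then add 7 µmol boronate in 300 µL DMA. Heat for 10–15 minutes at 110 °C, cool, and quench with 1 mL water. The benefit is not established across substrates, so replicate this alongside your old sequence before committing money.

Keeping the pre-stir, adjust boronate and copper together to find the lowest loading that supplies your scans. Choose the heating time t, in minutes, that maximizes conversion × 2^(−t/109.7). Judge sufficiency by isolated activity, since radio-TLC ignores purification losses and decay.

Then order milligrams = 60 × µmol per batch × 450/1000, plus a reserve. If 7 µmol proves sufficient, the base order is 189 mg.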